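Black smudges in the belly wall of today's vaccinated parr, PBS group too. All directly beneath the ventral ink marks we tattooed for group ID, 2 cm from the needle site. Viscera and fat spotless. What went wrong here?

Most likely nothing went wrong with the vaccination, and you're seeing tattoo ink. The belly wall of a parr is thin enough for pigment to show through or spread into the muscle. The smudges sit directly beneath the marks and occur in the PBS fish too, while vaccine melanisation takes weeks to develop and usually involves the injection site, viscera or fat.

For a quick check, cut through a smudge in a fish you've already opened and look under a dissecting scope. Pigment running continuously inward from the tattoo settles it, and there's no need for histology or to sacrifice more fish.

Carry on with the trial, but photograph a few examples and record their position as a marking artefact. The ink will probably persist, so have whoever scores melanin later exclude that patch in every group. If the marks reveal treatment, cover them during scoring to keep it blind.

Next time, mark more shallowly with less ink, or move the mark away from the abdomen. Elastomer in the clear tissue behind the eye is a good alternative that leaves the belly wall clean.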